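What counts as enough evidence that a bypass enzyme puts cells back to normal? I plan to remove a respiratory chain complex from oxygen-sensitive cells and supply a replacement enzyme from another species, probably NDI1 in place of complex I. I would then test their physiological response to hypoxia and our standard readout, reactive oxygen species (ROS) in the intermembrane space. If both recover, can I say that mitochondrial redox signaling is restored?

You need to see the matrix response first. Mouse glomus cells lacking complex I pass both your tests when given NDI1. Yet acute hypoxia raises their matrix ROS, whereas it lowers matrix ROS in wild type and in the unrescued knockout. NDI1 itself causes that reversal, and does so with complex I present too.

That describes one cell type, expressing NDI1 from embryonic life and challenged acutely. Change the cells or the enzyme, prolong the hypoxia, or start expression in adults, and you will have to let your own recordings tell you the direction.

1. Set up deficient cells with and without the replacement, plus wild type without it. This comparison matters most. Wild type carrying the enzyme is a useful fourth group, but it cannot define normal, since it may share the very change you are looking for.
2. Put a redox probe in the matrix. Targeted roGFP works, provided the cells do not also express a GFP reporter.
3. Measure fluorescence with excitation at 400 and 484 nm, and follow the 400/484 ratio. A higher value means a more oxidized probe.
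4. Record in normal oxygen, throughout hypoxia and after oxygen returns, using the same protocol for every group.
5. Apply 0.1 mM hydrogen peroxide last, and interpret only recordings in which the probe responds.
6. Compare which way the ratio moves in each group. If the rescued matrix response departs from wild type, record the intermembrane space under the same conditions. If you choose an enzyme other than NDI1, record both compartments regardless, as I would not count on the side it faces to locate the change.

With a working probe and a matrix response like wild type's, carry on with your standard readout for those conditions. If the physiology recovers and the matrix response differs, state that the enzyme rescues function but alters matrix redox signaling.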